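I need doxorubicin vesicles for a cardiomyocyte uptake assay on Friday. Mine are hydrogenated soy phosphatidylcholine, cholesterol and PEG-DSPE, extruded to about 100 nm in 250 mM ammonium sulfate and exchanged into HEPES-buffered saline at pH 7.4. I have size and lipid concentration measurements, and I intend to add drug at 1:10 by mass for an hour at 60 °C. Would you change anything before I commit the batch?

A quick result from an unheated tube would understate how much drug these vesicles can take up, so keep your 60 °C step. Heat is a problem for Span 60/cholesterol/Solutol niosomes, which admit doxorubicin at room temperature and seem to lose their gradient when warmed. Those load better unheated in pH 9 Tris.

Your main lipid, however, is hydrogenated soy phosphatidylcholine, whose transition lies a little above 50 °C. With cholesterol, it forms a membrane that admits drug slowly when cool and holds its gradient through normal heated loading. Neutral buffer works well here, whereas hot alkali would encourage drug degradation.

Warm the liposomes, add doxorubicin at your planned ratio, incubate for the hour away from light, and cool. Set aside an unseparated sample and remove free drug by gel filtration. Dissolve both samples in acidified isopropanol and measure absorbance against standards in that solvent. Divide the drug-to-lipid ratio after the column by the ratio before it to obtain the fraction entrapped. Recheck particle size, then dose your cells by measured drug content.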